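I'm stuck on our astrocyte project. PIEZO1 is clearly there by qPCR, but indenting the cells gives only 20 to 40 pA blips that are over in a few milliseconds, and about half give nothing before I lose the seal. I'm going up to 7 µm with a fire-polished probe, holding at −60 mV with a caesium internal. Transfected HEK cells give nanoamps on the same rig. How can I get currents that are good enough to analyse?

Those blips may well be real, since native PIEZO1 currents are often tens of picoamps and mRNA says little about surface channels. I'd switch to cell-attached pressure clamp, which avoids losing seals to the probe. Use 2 MΩ pipettes, high potassium in the bath to zero the membrane potential, and 500 ms steps from 0 to −80 mmHg, holding the patch at −80 mV. Expect single openings of roughly 2 pA.

If you need whole-cell data, work through these likely limits:

- Flat astrocytes leave little room to indent. Replate onto laminin and record within a few hours, poking the thickest region away from the pipette in 0.5 µm steps, 10 to 20 seconds apart.
- Fast inactivation may be clipping the peak. Ramp at about 1 µm/ms, hold at −80 mV and average five to ten submaximal responses.
- Coupling may be degrading the clamp, so choose isolated cells with low capacitance.

A few milliseconds is fast for PIEZO1, so check for artefacts first. Blips should disappear with the probe just above the cell, reverse near 0 mV and slow at positive voltages. Adding 10 µM Yoda1 should enlarge or prolong them, though knockdown is the decisive test.

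Count cells lost at shallow depths as untested. If currents remain too small, use Yoda1 calcium imaging with knockdown as your main readout.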